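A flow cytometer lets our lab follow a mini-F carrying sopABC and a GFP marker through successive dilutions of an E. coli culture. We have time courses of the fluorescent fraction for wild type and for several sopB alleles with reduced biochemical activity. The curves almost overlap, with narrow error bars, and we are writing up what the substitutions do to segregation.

Reporting "segregation is unaffected" would mistake tolerance for full function. The carrier fraction decays over n generations as Fₙ = F₀(1 − L)ⁿ, so cytometry reveals only the loss rate L. With genes beside their centromere, even constitutively expressed, weakened proteins may barely change L. Counting more cells cannot enlarge that difference.

Therefore change the layout too. Keep sopC and GFP on a plasmid without killing genes, and supply sopAB from a compatible low-copy vector, tuned for full wild-type stabilization. Select only that vector, refit L, and report mutant/wild-type ratios for both layouts. The new ratios rank alleles without predicting natural loss.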